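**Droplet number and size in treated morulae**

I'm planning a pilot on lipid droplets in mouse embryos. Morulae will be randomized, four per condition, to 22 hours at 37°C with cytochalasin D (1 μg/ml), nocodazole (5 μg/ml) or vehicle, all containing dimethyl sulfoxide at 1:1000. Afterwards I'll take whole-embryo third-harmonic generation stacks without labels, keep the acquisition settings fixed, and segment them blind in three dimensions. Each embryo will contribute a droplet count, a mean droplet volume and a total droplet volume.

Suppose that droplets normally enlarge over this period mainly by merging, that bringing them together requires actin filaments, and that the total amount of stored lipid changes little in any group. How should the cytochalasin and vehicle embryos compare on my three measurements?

Picture the morula entering the drop. Cytochalasin D crosses its membranes and caps actin filaments within minutes. Could the drug fail to arrive? The zona is freely permeable to it, and 1 μg/ml is about 2 μM, a normally effective dose. Most of it would have to be lost, for example into an oil overlay, and the embryo would tell you by staying compact and cavitating normally.

Over the following hours, its cells round up and stop cleaving, while its vehicle siblings become blastocysts. Its droplets stay largely apart while theirs meet and merge. Could that altered development spoil the comparison? Failed cytokinesis changes droplets per cell, but you count whole embryos, and lipid is conserved by your assumption. Only outright degeneration would seriously interfere, and you would see that.

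During transfer to the microscope, actin can start recovering if the drug is washed out. However, a few minutes cannot make up for 22 hours of missed mergers, so it is still in the relevant state when imaged.

You should therefore see more droplets, a smaller mean volume and about the same total volume with cytochalasin than with vehicle. Count and mean volume should vary reciprocally: if vehicle embryos halve their count while treated ones keep theirs, treated droplets will average half the volume.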